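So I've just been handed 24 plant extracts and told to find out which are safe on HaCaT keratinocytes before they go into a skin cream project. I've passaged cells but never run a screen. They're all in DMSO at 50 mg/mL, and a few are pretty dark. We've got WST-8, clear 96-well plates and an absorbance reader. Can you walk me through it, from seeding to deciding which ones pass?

Screen dilutions, correcting for each extract's colour.

- Seed 10,000 cells in 100 µL per well overnight, filling edge wells with PBS.
- Treat triplicates for 24 hours at 250, 100, 30 and 10 µg/mL, keeping DMSO at 0.5% throughout. Include vehicle and 0.1% SDS controls.
- Run matching cell-free wells, since polyphenols can reduce WST-8 directly.
- Wash everything twice, add medium containing 10% WST-8, and read at 450 nm after one to two hours.
- Subtract matching blanks and normalise to vehicle.

Pass extracts at concentrations retaining at least 70% viability across three independent runs. Check by microscope too, retesting with an ATP assay if sparse wells read healthy. Passing only shortlists an extract, as skin safety still requires irritation, sensitisation and phototoxicity testing.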